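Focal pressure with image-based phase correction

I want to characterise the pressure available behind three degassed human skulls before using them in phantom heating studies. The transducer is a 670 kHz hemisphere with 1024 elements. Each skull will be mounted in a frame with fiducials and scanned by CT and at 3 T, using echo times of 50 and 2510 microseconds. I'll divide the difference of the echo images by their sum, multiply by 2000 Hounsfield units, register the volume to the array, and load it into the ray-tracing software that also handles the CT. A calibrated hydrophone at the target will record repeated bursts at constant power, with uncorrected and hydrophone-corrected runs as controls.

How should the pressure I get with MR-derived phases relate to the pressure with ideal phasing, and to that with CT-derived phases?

Let's start with what the ratio gives us in each material. Cortical bone has a T2* of roughly 0.4 ms, so it retains most of its signal at 50 microseconds and little at 2510. Allowing for pore water and the noise floor, we get a ratio of perhaps 0.6 to 0.9, or 1200 to 1800 Hounsfield units. Water barely decays and lands near zero, while porous diploë falls between. Dividing by the sum cancels coil shading, and residual fat is nearly in phase with water at the second echo at 3 T. We therefore hand the software something quite like a CT.

We should still ask whether the fixed scaling misleads it, since signal decay is only a proxy for density. At 670 kHz, 7 mm of bone at 2500 m/s advances the wave by about 1.3 cycles relative to water. A sound speed error of 5% changes that by roughly 30°. Any part common to all elements is harmless, and even 30° of random error costs only about 13% in pressure. We would need nearly 70° to halve the pressure, which is unlikely when the thickness and broad layering are right.

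Could distortion or registration spoil that thickness? Susceptibility shifts should be below a millimetre with the high readout bandwidth usual for these scans, and fiducials should register to about a millimetre. Because skull thickness varies slowly over that distance, we expect only a small further loss.

So we should find MR-derived pressure close to CT-derived pressure, probably within about 10% and perhaps slightly lower. Both should beat the uncorrected runs and fall short of hydrophone phasing, at roughly 70 to 90% of its pressure, because both share the simplifications of ray tracing. For the phantom work we square that fraction, giving roughly 50 to 80% of the ideal initial heating rate.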